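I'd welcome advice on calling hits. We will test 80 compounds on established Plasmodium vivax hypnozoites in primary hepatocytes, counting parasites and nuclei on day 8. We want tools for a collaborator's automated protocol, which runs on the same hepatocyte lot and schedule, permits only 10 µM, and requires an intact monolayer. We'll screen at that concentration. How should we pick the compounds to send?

Reply: Your score depends on work done by cells that the compounds may harm, and such scores can conceal a true effect. Yeast given DTT, for instance, recycle their endoplasmic reticulum more than a tag-cleavage assay suggests, probably because DTT inhibits the cleavage.

Hypnozoite clearance likewise appears to need healthy hepatocytes. Toxic wells often retain countable parasites, so a discovery screen would retest them at lower doses. Some of your wells may well hide activity in this way. But anything that damages the monolayer at 10 µM already fails your collaborator's requirements, and potency at 1 µM couldn't change that.

Use an ordinary two-part filter. Drop compounds that reduce host nuclei, then keep those exceeding about 75% inhibition, scaled between vehicle and 200 nM nigericin. Confirm both measurements at 10 µM and send the compounds that pass.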